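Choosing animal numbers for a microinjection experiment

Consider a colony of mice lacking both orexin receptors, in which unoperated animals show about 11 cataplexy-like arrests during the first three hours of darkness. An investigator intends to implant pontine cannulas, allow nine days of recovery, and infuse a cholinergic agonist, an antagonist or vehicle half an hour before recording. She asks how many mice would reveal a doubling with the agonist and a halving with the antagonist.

The answer depends chiefly on the vehicle count, which may be close to zero. Cannulation and infusion together can nearly abolish arrests, although intraperitoneal saline does not. Even halving the colony figure could leave it tenfold too high.

Assume 5% of the unoperated count, here 0.55, and also check 2% and 10%. For a crossover with 80% power at a two-sided 5% level, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the vehicle count per mouse summed over sessions and R is the rate ratio. With one session per treatment, a doubling needs about 45 mice and a halving about 90, whereas a fivefold rise needs about seven. A small cohort therefore suits only a strong agonist effect. The antagonist should wait until the vehicle rate has been raised.

Because the 5% figure has little evidence behind it, record pilot animals before surgery, after recovery and after vehicle, and use those counts in a negative binomial simulation. Compare drugs with vehicle in the same implanted mice, and report preoperative counts alongside.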